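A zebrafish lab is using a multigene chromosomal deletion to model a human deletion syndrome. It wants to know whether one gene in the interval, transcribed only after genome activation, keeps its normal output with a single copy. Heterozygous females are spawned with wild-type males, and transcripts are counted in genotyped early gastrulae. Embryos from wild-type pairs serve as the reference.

**1. How do the counts in these embryos arise?**

Each embryo transcribes its own gene copies using machinery and regulators partly supplied by its mother. A female lacking one copy of many genes may stock her eggs differently. That can increase even strictly zygotic expression, so incomplete compensation could pass for normal output.

**2. Which matings and calculations answer the lab's question?**

Spawn carrier males with females of the reference genotype, alongside the original mating and wild-type pairs. In each direction, divide the one-copy mean by the two-copy mean to obtain R. The recovered fraction is 2R − 1. Bootstrap embryos for intervals on both ratios and their difference. The carrier-father estimate takes priority because its mothers match the controls' mothers. Report both if they disagree.

**3. Could the lab just correct its existing counts?**

No borrowed factor is reliable. The evidence for this effect is narrow and comes from flies, and another deletion might raise expression, lower it or do nothing. Breeding in both directions shows which applies here.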